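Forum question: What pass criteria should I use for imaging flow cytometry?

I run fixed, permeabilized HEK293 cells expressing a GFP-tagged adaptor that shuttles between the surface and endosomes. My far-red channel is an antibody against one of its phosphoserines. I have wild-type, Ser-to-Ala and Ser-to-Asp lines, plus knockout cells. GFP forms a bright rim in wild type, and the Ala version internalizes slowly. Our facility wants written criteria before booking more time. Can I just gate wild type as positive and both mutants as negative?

Best answer: Add a wild-type tube in which internalized adaptor is trapped, and test that as your positive. GFP counts every molecule, whereas far-red counts only the modified ones. Your slow Ala variant suggests that phosphorylation accompanies leaving the surface, so the rim could be unstained while a brief internal pool carries the phosphate. The Asp line may also surprise you. Some antibodies bind aspartate well, and no phosphatase can remove it. Your proposed gates could therefore fail a good run twice over.

Here is how to establish the criteria.

1. Choose a treatment that visibly accumulates GFP inside. Brefeldin A is useful only if this route is sensitive to it.
2. Run wild-type, phosphatase-treated, Ala and Asp proteins on one blot. If Asp reacts while the dephosphorylated and Ala forms barely do, try it as a positive for detection. A recombinant band alone cannot predict cellular staining.
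3. Prepare treated and vehicle tubes of wild type, Ala and a knockout that also lacks any relatives with this epitope. Check Ala directly, because endogenous proteins may contribute signal.
4. Draw separate rim and interior masks. Record far-red intensity and colocalization with GFP in each, since whole-cell totals can hide a small pool.
5. Compare rims. Staining in Asp cells argues that the antibody can reach that compartment.
6. Derive gates from these controls on several independent days.

Once validated, a run passes if Asp staining tracks GFP, trapped wild type gains GFP-associated internal signal, and treated negatives show no similar gain. It fails if established positives go dark or negatives copy their pattern. An unstained wild-type rim does not fail it.

The support for this is one antibody against an overexpressed plant kinase, so let your own controls decide. Trapping might itself induce phosphorylation, and epitopes can be masked, so internal staining does not prove that phosphorylation drives uptake.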